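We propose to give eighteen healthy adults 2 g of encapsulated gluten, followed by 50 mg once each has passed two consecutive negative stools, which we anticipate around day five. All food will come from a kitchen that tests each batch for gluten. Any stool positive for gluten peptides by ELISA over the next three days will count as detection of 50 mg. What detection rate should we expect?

Stray dietary gluten is the obvious objection, but your batch-tested catering answers it. My concern is that a spell without signal is taken as the boundary between two treatments. If elimination proceeds in bursts, such spells occur while material remains, and the following burst is booked to the wrong treatment.

Here the scoring period would cover roughly days five to eight after the 2 g. Anyone still excreting that dose counts as a success for 50 mg, so expect a rate that is too high. Purely for illustration, a true rate of 55% with independent carryover in 20% of people would read as 64%. The small dose might explain most positives without your being able to establish it in any one person.

Two negative stools do not demonstrate washout. After a gram-scale dose, peptides can recur following several negative days, a week or more from ingestion, at concentrations that a fresh 50 mg also gives. The reason may be retention in the gut or uneven distribution in stool, and the frequency is poorly known.

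Please give 50 mg first, after more than a week gluten-free and negative stools, and allow about four days before 2 g. If the order must stand, keep your stool criterion but also wait well over a week between doses. Two weeks is cautious, although untested. Should anyone's only positives fall both within three days of the small dose and within the large dose's window of at least eight days, class that person as indeterminate, and report the rate with such cases counted as detected and then as undetected.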